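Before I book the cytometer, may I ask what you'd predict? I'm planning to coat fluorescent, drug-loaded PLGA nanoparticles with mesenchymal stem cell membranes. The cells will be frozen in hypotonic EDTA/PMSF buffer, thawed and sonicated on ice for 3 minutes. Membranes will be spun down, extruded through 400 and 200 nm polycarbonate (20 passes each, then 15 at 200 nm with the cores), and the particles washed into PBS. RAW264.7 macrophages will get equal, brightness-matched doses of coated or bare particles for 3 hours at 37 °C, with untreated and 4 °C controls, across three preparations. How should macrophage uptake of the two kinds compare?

The cytometer will report fluorescence associated with each macrophage, which includes internalized particles, surface-bound particles and any dye that has leaked into the cell. Your untreated cells cover autofluorescence, brightness matching covers label lost during coating, and the 4 °C samples approximate surface binding. Leakage is less fully controlled, since dye transfer also slows in the cold, and a coat could reduce it. However, it would have to supply a substantial share of the signal to mimic reduced uptake, which is unlikely over three hours with freshly washed particles and a well-retained label. If the fluorescence comes from the drug itself or a loosely held dye, include a well given particle-free supernatant.

I also considered whether all that extrusion could strip or damage the membrane proteins. Extrusion mainly breaks and reseals bilayers, and integral or lipid-anchored proteins travel with them. Some peripheral proteins will be lost, and some material will stay on the filters, but cold handling with EDTA and PMSF limits proteolysis. Erasing the effect would take loss of most of the functional coat, which these ordinary steps are unlikely to cause. Patchy coverage or some inverted membrane would more probably narrow the difference. If the coat were absent or ineffective, the two particle types should give similar signals after subtracting their cold controls.

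I would expect lower uptake of the coated particles, because the membrane masks the protein-adsorbing PLGA surface and presents a more cell-like exterior. As a rough estimate, look for a reduction of a third to a half in median fluorescence, with both types clearly above their 4 °C controls. Compare intensity in live single cells, since the percentage positive may approach saturation in both groups. Go ahead and book: that result would support reduced macrophage uptake, though it would not identify a particular protein, such as CD47, as the cause.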